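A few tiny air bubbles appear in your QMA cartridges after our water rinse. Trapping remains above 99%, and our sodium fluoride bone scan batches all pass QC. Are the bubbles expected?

Yes, a few tiny bubbles after the water rinse are normal. They are usually air displaced from the resin bed and frits, or dissolved air coming out of the water. With trapping above 99% and batches passing QC, you can keep using the cartridges as you are.

If you'd like fewer, use room-temperature water, fill the syringe tip before connecting, and rinse slowly with the outlet pointing upward while tapping gently. They would only merit attention if you saw a gap or channel in the bed, together with slower flow or a drop in trapping or elution.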